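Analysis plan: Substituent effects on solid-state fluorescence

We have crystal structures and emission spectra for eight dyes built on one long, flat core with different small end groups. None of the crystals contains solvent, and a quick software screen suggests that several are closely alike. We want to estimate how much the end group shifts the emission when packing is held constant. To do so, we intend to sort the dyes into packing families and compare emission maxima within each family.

The long, flat core matters here, because a small cluster of such molecules may sit entirely in one double layer. Mercury could match its default 15 molecules despite different stacking. XPac could also mislead us by finding 3-D similarity among alternate molecules only. Either error could make us credit the end group with a spectral shift caused by packing. We will therefore settle family membership before comparing spectra.

1. We will select the same core atoms in every dye and compare all pairs in XPac, initially at default tolerances.
2. We will inspect each 3-D construct for omitted molecules. This is the first deciding check. Solvent-free crystals can still be half unmatched, and a small dissimilarity index, x, says nothing about that half.
3. We will run Mercury's Crystal Packing Similarity with molecular differences allowed and starting tolerances of 20% for distances and 20° for angles. We will use 30 molecules where computing permits and at least 20 otherwise. A complete overlay is the second deciding check.
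4. Because these sizes are rules of thumb, we will view each cluster and increase it if it does not reach past a double layer. Near misses will be examined to assess the tolerances.
5. We will tabulate the atoms, tolerances, x, matched count and root-mean-square deviation, which likewise excludes unmatched molecules. We will also put the cells in a common setting and investigate any axis that doubles.
6. Dyes will form an isostructural family only if every pair passes both checks. We will not chain partial matches, since A and B may share a different layer from B and C. Chemically similar end groups will receive the same scrutiny.
7. We will calculate emission shifts within confirmed families. For other pairs, we will describe the common subset or layer and the remaining differences, and state that their shifts may reflect both substitution and packing.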